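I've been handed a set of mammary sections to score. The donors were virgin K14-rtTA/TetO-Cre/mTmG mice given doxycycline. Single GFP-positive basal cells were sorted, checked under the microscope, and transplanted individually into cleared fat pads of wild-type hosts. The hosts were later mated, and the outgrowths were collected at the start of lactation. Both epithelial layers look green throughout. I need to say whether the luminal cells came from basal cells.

A rushed verdict of driver leak would throw away real conversion here. I worry about leak when this driver passes through pregnancy in a gland containing unrecombined luminal cells, which can turn green without doxycycline. But each of these grafts began as one basal cell that was already green, and the hosts have no reporter. Further Cre activity could not change any cell's color. I'll confirm luminal identity by position and K8 staining, score the outgrowths normally, and report that basal cells produced luminal cells after transplantation.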